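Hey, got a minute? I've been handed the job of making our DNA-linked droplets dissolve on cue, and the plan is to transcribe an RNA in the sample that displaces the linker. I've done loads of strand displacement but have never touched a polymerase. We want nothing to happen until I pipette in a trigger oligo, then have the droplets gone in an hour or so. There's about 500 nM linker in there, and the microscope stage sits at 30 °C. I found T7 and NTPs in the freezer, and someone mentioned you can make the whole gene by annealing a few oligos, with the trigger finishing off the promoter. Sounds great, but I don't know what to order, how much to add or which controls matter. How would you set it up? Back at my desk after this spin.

I'd use a three-oligo genelet. Order a full nontemplate strand (roughly 25-base docking site, T7 promoter, then invader sequence starting with two Gs), a template strand that leaves the docking site and five upstream promoter bases unpaired, and a trigger covering that gap. Keep the strands this way round, because the trigger leaves a nick at −12 that T7 tolerates well on the template strand, while a nontemplate nick there can roughly double your wait. Get the long strands PAGE purified. Give the linker a 6 to 8 base toehold, and check the RNA's folding in NUPACK.

Anneal the gene strands 1:1 from 90 °C. Start with 100 nM gene, 3 U/µL T7, 2 mM each NTP and 14 mM total MgCl2 in transcription buffer with fresh DTT, then trigger at 150 nM. You need only five transcripts per gene to match the linker, so an hour at 30 °C is realistic. Try 25 to 200 nM gene to tune the timing, keeping the trigger in excess.

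First check that your droplets survive this buffer. T7 slows badly above roughly 100 mM NaCl, so lean on magnesium for stability.

Run no trigger, trigger without T7, T7 without gene, and a synthetic DNA invader. If that invader fails, fix the toehold. If only transcription fails, look for RNA on a gel and suspect salt or old enzyme. If droplets dissolve untriggered, lower the gene and T7, or add 50 to 100 nM linker-like decoy to absorb leak. Seal with oil so you can pipette through it without evaporation.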